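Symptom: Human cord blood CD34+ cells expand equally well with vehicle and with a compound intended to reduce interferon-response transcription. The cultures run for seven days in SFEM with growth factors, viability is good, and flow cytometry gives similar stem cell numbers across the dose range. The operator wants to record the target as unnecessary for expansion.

Possible cause: Albumin-containing media promote differentiation and inflammatory cytokine release, which may substitute for the blocked signal. More compound would not overcome that. Such media can hide dependencies in mouse stem cells, but this is not established for human cells, so test it directly.

Action: Split each cord unit four ways, with vehicle or compound in SFEM or an albumin-free polyvinyl alcohol (PVA) medium. Use a formulation validated for human cells, since the mouse recipe may support them poorly. Titrate in PVA, and include a second inhibitor and a control that impairs growth in both media. Confirm that PVA lowers supernatant cytokines and lineage-positive cells.

Count absolute stem cell numbers with your human marker panel on days 3 and 7. For each unit, take R = treated/vehicle, then test whether log(R in PVA) − log(R in SFEM) differs from zero.

Interpretation: A negative difference means greater sensitivity in PVA, so do not record the target as unnecessary. Measure free compound before crediting cytokines, because albumin binding could give the same pattern.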